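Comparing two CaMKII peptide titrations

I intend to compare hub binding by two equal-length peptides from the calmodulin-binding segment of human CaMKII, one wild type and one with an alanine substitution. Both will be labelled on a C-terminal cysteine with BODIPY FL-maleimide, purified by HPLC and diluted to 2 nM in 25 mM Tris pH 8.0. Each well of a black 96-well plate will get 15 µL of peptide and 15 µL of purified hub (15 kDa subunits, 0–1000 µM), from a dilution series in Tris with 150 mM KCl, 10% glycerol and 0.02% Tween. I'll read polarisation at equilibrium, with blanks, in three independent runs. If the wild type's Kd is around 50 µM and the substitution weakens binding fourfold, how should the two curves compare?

On mixing, each peptide finds itself at 1 nM in 75 mM KCl, 5% glycerol and 0.01% Tween, with 0–500 µM hub subunits. It binds and leaves repeatedly, probably within seconds or less at this affinity, so equilibrium is readily reached and free hub is essentially total hub. While bound to an assembly of roughly 200 kDa, it tumbles much more slowly and its polarisation rises.

Before mixing, the peptide waits at 2 nM in detergent-free Tris, where a cationic, partly hydrophobic sequence may stick to plastic. Moderate loss would reduce brightness without shifting the midpoint, because polarisation is a ratio and the peptide is far below Kd. It would matter only if the signal approached background, which the blanks will reveal.

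A free peptide also experiences increasing viscosity as hub is added. However, glycerol is constant across the series, and the highest protein concentration is only 7.5 mg/mL. That should raise viscosity by roughly a few percent, a small effect shared by both peptides and far below the change on binding.

The mutant curve should therefore lie fourfold to the right, about 0.6 log units, with half-saturation near 200 µM against 50 µM in final subunit concentration. Both should start at similar polarisation. At 50 µM hub, wild type and mutant will be about 50% and 20% bound, and at the 500 µM maximum, about 91% and 71%. The mutant's lower final reading will reflect incomplete saturation, so fitting with a shared bound-state plateau is reasonable.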